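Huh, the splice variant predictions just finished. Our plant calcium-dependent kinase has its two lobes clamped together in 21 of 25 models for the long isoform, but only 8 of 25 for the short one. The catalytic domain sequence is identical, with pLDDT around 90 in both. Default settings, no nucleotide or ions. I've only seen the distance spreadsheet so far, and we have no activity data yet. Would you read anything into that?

I'd treat it as a lead, but I wouldn't infer a difference in activity. Those fractions aren't solution populations, the 25 models aren't fully independent, and high pLDDT says little about how the lobes sit together. A closed kinase can also be inactive.

My first suspect is the input, since different isoforms can retrieve different alignments and templates even for an identical domain. The interesting alternative is that splicing changes the autoinhibitory junction or EF hands, which pack against the kinase. The long isoform could be clamped because it's autoinhibited.

Plot the distances first to check that you have two clusters, rather than one spread straddling your cutoff. Then superpose a few open and closed models on the C-lobe. Look at the αC helix, its Lys-Glu salt bridge, and whether the junction occupies the substrate groove. Check PAE before trusting those regulatory contacts.

Next, rerun both with templates off, matched alignments over the shared sequence, and about 20 seeds. If your predictor allows it, compare apo with calcium plus Mg-ATP. A gap that disappears in the matched apo runs points to the inputs or sampling.

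If it persists and traces to a confident isoform-specific contact, assay both proteins across a calcium titration, using syntide-2 as a starting substrate and EGTA for the baseline.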